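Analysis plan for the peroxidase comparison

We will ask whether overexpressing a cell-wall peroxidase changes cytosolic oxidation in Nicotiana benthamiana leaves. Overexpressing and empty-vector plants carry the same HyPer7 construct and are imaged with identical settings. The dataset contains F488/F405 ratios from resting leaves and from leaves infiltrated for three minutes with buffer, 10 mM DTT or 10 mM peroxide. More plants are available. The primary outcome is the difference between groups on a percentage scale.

These ratios arise in living cells that react to the calibrant. In peroxidase-overexpressing tissue, DTT can oxidise HyPer7, inflating the minimum and understating oxidation. Because evidence is limited, we will test each group, accepting DTT only where it reads below buffer. Otherwise, Rmin will come from cytosolic ascorbate peroxidase without DTT, verified against an enzyme-free control. We will calculate 100 × (R − Rmin)/(Rmax − Rmin), taking Rmax from saturating peroxide without ascorbate peroxidase. Lacking a valid floor, we will use labelled empty-vector wild-type endpoints throughout or, if maxima differ, ratios relative to that control's mock.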